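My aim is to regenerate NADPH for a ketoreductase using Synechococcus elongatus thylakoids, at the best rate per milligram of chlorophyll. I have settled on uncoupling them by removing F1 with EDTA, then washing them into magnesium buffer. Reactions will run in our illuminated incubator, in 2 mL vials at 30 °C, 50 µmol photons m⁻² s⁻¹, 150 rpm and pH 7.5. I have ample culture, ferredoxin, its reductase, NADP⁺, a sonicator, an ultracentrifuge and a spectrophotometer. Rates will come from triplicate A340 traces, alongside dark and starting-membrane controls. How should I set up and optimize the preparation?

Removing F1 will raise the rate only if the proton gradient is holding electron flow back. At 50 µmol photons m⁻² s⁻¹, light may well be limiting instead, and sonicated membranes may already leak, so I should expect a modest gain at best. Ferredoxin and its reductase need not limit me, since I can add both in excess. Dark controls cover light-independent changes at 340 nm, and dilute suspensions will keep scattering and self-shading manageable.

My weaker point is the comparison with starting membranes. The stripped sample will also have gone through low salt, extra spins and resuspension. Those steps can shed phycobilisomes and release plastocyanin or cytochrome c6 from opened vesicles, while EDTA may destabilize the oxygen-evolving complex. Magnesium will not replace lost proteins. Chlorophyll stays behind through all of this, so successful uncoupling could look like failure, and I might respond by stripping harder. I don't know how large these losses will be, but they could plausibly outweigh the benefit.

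Which of those losses could I reverse before judging the treatment? Phycobilisomes matter especially in weak light, and ample culture lets me purify replacements. Reasoning only makes them a suspect. There is limited experimental evidence in cyanobacterial membranes that EDTA removes them along with F1, and that adding them back restores activity. Without them, rates tend to level off well below what uncoupling could deliver. A phycocyanin peak near 620 nm in the EDTA supernatant would reveal that loss in my strain.

I'll purify phycobilisomes on a sucrose gradient in 0.8 M potassium phosphate at pH 7.0, then treat membrane aliquots with 0, 2.5, 5 or 10 mM EDTA and wash them into 10 mM MgCl₂. Every aliquot, including the identically handled control, will get phycobilisomes for 20 minutes in darkness before I pellet away the excess. I'll increase that addition until the rate stops rising, and choose the mildest EDTA treatment giving the best dark-corrected rate per chlorophyll after reconstitution.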